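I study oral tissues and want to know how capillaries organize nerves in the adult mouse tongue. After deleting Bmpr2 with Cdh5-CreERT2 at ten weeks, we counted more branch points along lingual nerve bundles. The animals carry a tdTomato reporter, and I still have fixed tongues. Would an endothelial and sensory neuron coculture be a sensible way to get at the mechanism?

Find out which cells recombined in those tongues before choosing cells to culture. Cut thick sections, stain for CD31, neurofilament and S100β, and examine large bundles one confocal plane at a time. A tdTomato-positive, CD31-negative layer surrounding axons and Schwann cells points to perineurium.

The reason to look is that skin perineurium expresses VE-cadherin and is targeted by Cdh5-CreERT2. Removing a receptor from it can change nerve branching without any deletion in skin vessels. If the tongue behaves similarly, your coculture could omit the relevant cell. The evidence is limited to one receptor in juvenile dorsal skin, so your own sections must show whether the labeling carries over.

If the sheaths are red, sort fresh tissue on tdTomato and ask whether perineurial cells express Bmpr2 in controls and lose it in mutants. Should both compartments lose it, favoring either requires a driver that separates them. Krt19-CreERT is a candidate, but map it in tongue first, including the epithelium, and remember that sparse deletion can miss an effect. Any alternative endothelial line must be shown to spare the sheath. For now, assign the phenotype to Cdh5-expressing cells.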